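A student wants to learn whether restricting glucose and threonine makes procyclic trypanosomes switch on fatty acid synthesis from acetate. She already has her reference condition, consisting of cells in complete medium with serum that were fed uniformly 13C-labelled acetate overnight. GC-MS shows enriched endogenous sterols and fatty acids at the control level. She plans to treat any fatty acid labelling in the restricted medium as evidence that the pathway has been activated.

Excess enrichment equals incorporated tracer carbon divided by total pool carbon, so it depends on pool size as much as on synthesis.

**Question 1. Does her reference show that the pathway starts switched off?**

It does not. With five to ten times more fatty acid than sterol, equal incorporation produces five to ten times less excess, which can be lost in natural 13C background. Nor must the larger pool attract more acetate, because it can be filled from serum. She could therefore mistake an increase in ongoing synthesis for activation. She should estimate the expected excess from independent incorporation and pool measurements, and move to 14C if it approaches the variation among unlabelled controls.

**Question 2. How should she measure the change?**

For each condition, she should incubate about 10^8 cells for 16 hours in 5 ml with 4 mM acetate and 10 µCi of [1-14C]acetate, whose natural background is negligible. Leucine and serum should be constant, with glucose and threonine changed only as designed. She then extracts the lipids, treats them with methanol and sulfuric acid (40:1) for an hour at 80°C, and separates methyl esters from sterols by thin-layer chromatography. Dividing band dpm by the medium's dpm per nmol of total acetate, and normalising to hours and cells, gives rates she can compare. In complete medium, she should expect the two classes to be roughly similar.

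**Question 3. What should she check, and what can she claim?**

Parallel 13C cultures, plotted by sterol species, should show unlabelled cholesterol and, in the reference, labelled endogenous sterols. Flat fatty acid enrichment is below detection and supports only an upper bound, which she should compare with the 14C rate. That rate covers retained acetate, omitting other precursors and lost carbon, so a rise need not mean more total synthesis. The dilution account comes from one strain and is untested, but longer labelling might expose the hidden enrichment.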